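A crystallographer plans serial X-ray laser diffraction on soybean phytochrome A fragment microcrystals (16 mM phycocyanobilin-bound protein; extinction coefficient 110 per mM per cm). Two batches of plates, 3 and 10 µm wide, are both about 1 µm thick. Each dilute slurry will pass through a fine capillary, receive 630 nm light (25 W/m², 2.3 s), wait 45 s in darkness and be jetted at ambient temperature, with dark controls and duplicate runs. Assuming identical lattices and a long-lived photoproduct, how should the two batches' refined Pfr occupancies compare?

Let's start with whether the crystals shade their own interiors. Multiplying 16 mM by 110 per mM per cm gives an absorbance of 1,760 per cm, or 0.18 per µm. Through a 1 µm plate, we still have two thirds of the light at the back and about 82% on average. If the quoted coefficient is the peak value, shading at 630 nm is weaker still. We would need several micrometres of path to starve the interior.

Does that modest loss cancel between batches? Face-on it does, because the thicknesses match. Edge-on, we get absorbances of about 0.5 and 1.8, but few plates present that way, and tumbling further averages their exposure. Over all orientations, mean paths are roughly 1.2 and 1.7 µm, so the wider plates receive perhaps 10% less light per molecule. Dilution keeps crystals from shading each other.

Now we check the dose. Our 57.5 J/m² is about 1.8 × 10¹⁶ photons per cm², and the cross-section is about 4 × 10⁻¹⁶ cm². That gives roughly six excitations per molecule after shading. With a typical quantum yield of roughly 0.15, we expect substantial conversion, and the approach to photoequilibrium compresses the dose difference. The long-lived product survives the 45 s wait in both batches.

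So we should obtain about the same Pfr occupancy for both widths. The 10 µm plates may be a few percentage points lower, probably within refinement uncertainty, because thickness largely sets the light path.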